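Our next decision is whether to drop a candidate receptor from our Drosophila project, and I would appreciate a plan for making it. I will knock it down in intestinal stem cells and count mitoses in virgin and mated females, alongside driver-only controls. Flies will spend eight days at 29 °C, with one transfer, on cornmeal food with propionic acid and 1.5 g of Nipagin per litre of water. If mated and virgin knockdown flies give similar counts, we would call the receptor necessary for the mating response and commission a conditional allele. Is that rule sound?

Similar counts can mean that mated flies failed to rise or that virgins were already high, and only the first supports your conclusion. Secure the virgin baseline before paying for the allele. Vials of virgin females repeatedly become coated with a mucous film on one facility's preserved cornmeal, malt and syrup food. My best guess is that this raises gut division. If that happened in your knockdown virgins, it could imitate a lost response.

First, keep several vials of all four groups under your exact planned conditions, including fly density. Look at the food every day for the eight days, recording film by genotype and mating status. With no film, carry on with your recipe and go straight to the analysis.

Second, if film appears, put every group on both your present food and a version containing 3 g of Nipagin per litre of water, with the solvent made equal. Doubling is a feasible thing to try, but it has to earn its place in this comparison. Score film and mitoses for each vial.

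Third, look for effects of the added Nipagin. Record survival and egg laying, and within each genotype compare mitoses between foods in mated vials free of film.

Fourth, choose the housing. Use the modified food throughout if it reduces both film and virgin mitoses without side effects. If it removes film and leaves virgin and mated counts unchanged, film is unlikely to be skewing your baseline. If film survives or the flies are affected, try moving all groups to fresh standard food every one or two days and inspect again. Any run with film only among virgins needs repeating on film-free food, however convincing it looks.

Finally, test the interaction between genotype and mating, with vials as replicates. Commission the allele if, in clean vials, the controls respond to mating and the knockdown clearly weakens that response.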